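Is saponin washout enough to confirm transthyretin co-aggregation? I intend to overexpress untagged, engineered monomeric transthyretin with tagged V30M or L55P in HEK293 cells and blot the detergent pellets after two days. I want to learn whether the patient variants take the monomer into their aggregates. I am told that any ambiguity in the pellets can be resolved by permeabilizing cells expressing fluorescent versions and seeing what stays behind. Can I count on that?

A pellet collects whatever sediments after extraction, whether or not those proteins ever touched. On pellets alone, you could credit V30M with something the monomer does unaided. Overexpressed, untagged SOD1 monomer F50E/G51E becomes roughly as insoluble as the A4V disease mutant within 48 hours. Whether transthyretin follows suit is something you will have to measure.

Saponin offers usable supporting evidence, but it only partly tracks pelleting, and I would not presume it is closer to the truth. Fusions of that same human SOD1 monomer look soluble and wash out.

So first fractionate your exact monomer alone, beside wild type and an aggregating standard, under your planned conditions. Compare pellet-to-supernatant ratios from three repeats. A near-wild-type baseline that rises with a variant at matched total DNA shows induced insolubility.

For a high baseline, lower expression is worth a try, followed by rechecking. If it persists, compare with and without variant at 24 and 48 hours, subtracting no fixed background. Then use 0.1% saponin for 30 minutes before fixation, including each fusion alone. In that case, claim co-aggregation only if retention in inclusions survives swapping the tags.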